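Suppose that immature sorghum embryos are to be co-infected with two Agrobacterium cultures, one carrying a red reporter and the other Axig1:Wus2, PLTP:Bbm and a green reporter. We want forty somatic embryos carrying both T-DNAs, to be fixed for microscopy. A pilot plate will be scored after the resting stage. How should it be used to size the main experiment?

Here a weakly expressed growth stimulus travels separately from another construct. That arrangement can fail when the desired cells lack the stimulus gene and must live on what their neighbours make. In morphogene-free sorghum transformation, Axig1:Wus2 can yield nothing, probably because too little WUS protein reaches cells holding only the trait.

This experiment, however, wants only cells that received both T-DNAs. Each has its own Wus2, and Axig1 suffices when the producing cell is the one that responds. Nothing to be collected depends on a neighbour.

Keep the vector and size the work in the ordinary way. Count the pilot's red-and-green somatic embryos, divide by the number of explants infected, and divide forty by that rate. Add a margin for batch variation, perhaps twofold, and revise the rate as batches come in.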